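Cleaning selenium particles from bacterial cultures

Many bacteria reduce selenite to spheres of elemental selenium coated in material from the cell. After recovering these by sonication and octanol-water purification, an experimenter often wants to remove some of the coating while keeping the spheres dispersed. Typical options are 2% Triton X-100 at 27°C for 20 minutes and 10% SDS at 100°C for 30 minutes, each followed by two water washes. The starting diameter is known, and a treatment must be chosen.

Choosing by harshness can mislead. Triton removes less of the lipid-rich coating, or cap, but can produce more aggregation than boiling SDS, which removes most of the protein. Triton may disturb a stabilizing inner layer, although this is unproven. SDS cannot be trusted to preserve size either. For unknown reasons, even particles from one strain may show no significant change or grow stepwise as cap is lost.

Composition and aggregation therefore need separate measurements. Divide three independent batches into untreated, Triton and SDS portions, wash them identically, and measure each in triplicate. Pellet the particles and assay the supernatant separately. Determine particle-bound carbohydrate with phenol-sulfuric acid, using standards matched for selenium background, protein with Coomassie on filter paper, and extracted lipid with sulfo-phospho-vanillin. Using amounts per milligram of dry particles, calculate the fraction removed as 1 − treated/untreated.

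Next, record diameter, polydispersity and zeta potential in water. Examine several electron microscopy fields, because light scattering is unreliable for broad distributions. Laboratories differ in their findings, so confirm the ranking on your own preparation.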